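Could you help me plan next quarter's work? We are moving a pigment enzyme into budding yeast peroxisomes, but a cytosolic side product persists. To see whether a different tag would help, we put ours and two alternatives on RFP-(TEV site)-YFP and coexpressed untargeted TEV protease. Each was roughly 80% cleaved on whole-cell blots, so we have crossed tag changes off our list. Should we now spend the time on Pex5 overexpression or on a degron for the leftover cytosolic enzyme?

Put the tags back on the list before committing to either project. Your 80% may include reporter cut after arrival, because peroxisomes take in folded complexes and TEV probably travels with its substrate. That route is unconfirmed, but similar bands can mask something like a tenfold advantage in import before cleavage.

Your existing strains can settle this, since RFP reaches peroxisomes only if it is still joined to the tag at import.

1. At constant reporter expression, vary protease about a hundredfold and include a strain without it.
2. Confirm by confocal microscopy that YFP is always punctate and that RFP is punctate without protease.
3. At a common dose leaving both RFP pools measurable, use YFP masks to obtain B, the background-subtracted ratio of peroxisomal to cytosolic mean RFP.
4. Approximate the share imported uncut as f = Bv/(Bv + 1 − v), taking the peroxisomal volume fraction v as 0.0085.

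If an alternative scores higher, put it on your enzyme and remeasure the side product. Also consider leakage, because small metabolites can cross the peroxisomal membrane however good the tag is.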